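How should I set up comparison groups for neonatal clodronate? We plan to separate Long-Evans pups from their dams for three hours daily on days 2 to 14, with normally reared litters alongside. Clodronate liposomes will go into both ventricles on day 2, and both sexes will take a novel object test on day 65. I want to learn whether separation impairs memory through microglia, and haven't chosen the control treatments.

**Best answer:** Start from how your tool reaches its target: the cells you're investigating eat the packaging. Whenever delivery itself engages the suspected mediator, a drug-free version may be a second insult. A deficit could require both insults and still disappear when the mediator is removed.

Empty liposomes are the obvious control here, but on day 2 they can alter microglia, and anesthesia and injection are challenges too. If separation only hurts memory in their company, clodronate would seem to cure an effect of separation that your own procedure helped produce. That explanation remains a hypothesis, but two liposome arms can't exclude it.

Use uninjected, saline, empty-liposome and clodronate pups under each rearing condition, making eight groups per sex. Putting the extra controls only in normal litters would miss an effect that needs stress to emerge.

About 24 hours after injection, compare microglia in some saline and empty-liposome pups. Count the percentage with no branches, which average branching can conceal, and take a shift in either direction seriously.

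For memory, subtract the normally reared mean from the separated mean within each treatment and sex, then compare those differences using interaction contrasts with confidence intervals. Microglial involvement in separation alone is supported if uninjected, saline and empty-liposome rats show much the same deficit and clodronate reduces it.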